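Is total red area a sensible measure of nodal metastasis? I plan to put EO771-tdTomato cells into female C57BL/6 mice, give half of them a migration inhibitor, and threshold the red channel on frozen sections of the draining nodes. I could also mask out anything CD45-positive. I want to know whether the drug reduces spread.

No, because much of that area can be follicular dendritic cell networks. In your model they collect tdTomato whether the tumour spreads well or badly, which could conceal a drug effect. They lack CD45, so your mask would leave them in.

I recommend counting cells, though this has not been benchmarked against total fluorescence. Take nodes from size-matched primaries and stain at least three levels with CD21/35, IgD and DAPI. Discard signal on the CD21/35-positive networks within IgD-outlined follicles, along with signal in macrophages. Then compare the numbers of intact, nucleated, red-filled, CD21/35-negative cells.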